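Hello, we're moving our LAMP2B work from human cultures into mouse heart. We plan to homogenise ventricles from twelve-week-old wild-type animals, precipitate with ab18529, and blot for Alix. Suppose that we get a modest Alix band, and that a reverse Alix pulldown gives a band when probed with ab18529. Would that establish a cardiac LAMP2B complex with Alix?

Both of your experiments depend on one reagent to tell related proteins apart. Tests that share a reagent also share its mistakes, so their agreement can be much less informative than it looks. If the antibody accepts a second isoform, it can capture that isoform in one direction and detect it in the other.

Heart is rich in LAMP2B, but it also makes LAMP2A. A complex between LAMP2A and Alix could therefore produce both bands, and you would publish it under the wrong isoform.

In human cell lysate, ab18529 can precipitate substantial LAMP2A, which associates with Alix and CD63. Cross-reaction is the probable reason, although the isoforms might also associate. That evidence comes from one line, so for mouse tissue it is only a suspicion. To check, blot your ab18529 eluate with a LAMP2A-specific antibody validated in mouse. If LAMP2A is there, repeat with hearts or cardiac cells lacking only LAMP2A, confirming that LAMP2B and Alix remain in the input. A true LAMP2B partner should persist in those and disappear without LAMP2B. Until then, report only that Alix co-precipitates with an anti-LAMP2B antibody, and state whether it also recovers LAMP2A.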